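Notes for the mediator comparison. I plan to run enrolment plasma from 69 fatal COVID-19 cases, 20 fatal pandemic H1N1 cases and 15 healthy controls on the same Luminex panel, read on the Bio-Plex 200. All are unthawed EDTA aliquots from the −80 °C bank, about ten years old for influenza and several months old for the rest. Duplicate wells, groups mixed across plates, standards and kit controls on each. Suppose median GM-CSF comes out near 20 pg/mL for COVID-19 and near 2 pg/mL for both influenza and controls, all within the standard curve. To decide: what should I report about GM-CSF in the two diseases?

Let's follow a GM-CSF molecule from an influenza patient. It enters an EDTA tube, waits for the centrifuge, is frozen, and stays at −80 °C until its first thaw. It is a compact, glycosylated protein held by two disulfide bonds. During the wait, EDTA restrains clotting and metalloproteases, and in the freezer, diffusion and enzyme activity nearly stop. After thawing, it gets the same treatment as its COVID-19 counterparts and needs only to retain its antibody-binding sites.

Could the decade still have erased an elevation? Some cytokines do lose signal in long storage, and our kit controls cannot reveal that. But turning 20 pg/mL into 2 requires a 90% loss, which is a lot for this protein in never-thawed aliquots. Even if half had gone, we would have started at 4 pg/mL, still fivefold below COVID-19. Storage could conceal a small rise, but is unlikely to create the whole gap.

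We might also wonder about handling before freezing, since the collections were separate. Unstimulated blood cells release little GM-CSF over ordinary processing delays, so a tenfold difference from that source is unlikely too. The recently banked controls also read low, showing that fresh plasma does not simply read high.

We should report that enrolment GM-CSF was about tenfold higher in fatal COVID-19 than in fatal H1N1 influenza or healthy controls, with medians near 20, 2 and 2 pg/mL. We describe influenza as showing no detectable elevation, and state the storage times, noting that the exact ratio is less certain than its direction.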